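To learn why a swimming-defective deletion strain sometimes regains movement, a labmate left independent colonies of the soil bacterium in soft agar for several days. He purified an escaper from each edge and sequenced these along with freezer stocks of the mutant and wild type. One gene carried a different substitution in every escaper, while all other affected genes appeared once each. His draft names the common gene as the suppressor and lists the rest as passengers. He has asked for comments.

The recurrence is good evidence of selection, but it does not show what was selected for. An advancing edge also favors mutations that help any cell spread, including a normal one. His wild-type stock never faced that selection, so it cannot test this explanation.

Before naming a suppressor, he should grow at least two independent wild-type colonies beside the mutant, with the same medium, temperature, light and incubation time. He should purify and sequence edge isolates even if no flares appear, then subtract parental variants. Any new change in his favored gene, whatever the substitution, would mark it as a probable assay adaptation. If none appears, checking that gene in further edge isolates is cheap, and guards against a chance miss.

He should also reopen the passenger list. Single hits confined to the mutant background, including large deletions, may converge on one operon or pathway that counteracts the defect.

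The common gene could still contribute. Rebuilding both kinds of change in the unselected mutant, separately and together, and scoring spreading early would settle their roles.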